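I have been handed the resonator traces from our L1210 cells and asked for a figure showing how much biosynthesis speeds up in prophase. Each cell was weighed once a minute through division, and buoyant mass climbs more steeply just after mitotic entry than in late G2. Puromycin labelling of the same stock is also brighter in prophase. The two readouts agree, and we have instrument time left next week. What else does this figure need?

First I must reweigh cells with mitotic swelling blocked, starting with 10 µM EIPA added one to four hours before mitosis and kept on. Swelling may bring in ions that register as mass, and it can explain the steeper slope even while translation rises, so our agreement settles nothing. I will confirm that volume stops jumping, G2 growth holds, and prophase labelling is unchanged by the drug. If the excess then vanishes, I will call it swelling-associated and plot translation separately. If it survives, faster biosynthesis is more plausible. If labelling drops, I cannot separate them.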